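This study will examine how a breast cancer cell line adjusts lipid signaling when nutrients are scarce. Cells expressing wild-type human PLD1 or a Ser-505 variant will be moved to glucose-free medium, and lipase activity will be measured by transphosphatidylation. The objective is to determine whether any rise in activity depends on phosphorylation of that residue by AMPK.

The variant will be S505Q, which blocks AMPK phosphorylation and starvation-induced activation in HEK-293 cells while sparing basal activity. Although alanine remains our default elsewhere, scant evidence suggests that it inactivates PLD1 at this position, which would make an absent response meaningless. We will first compare unstimulated variant and wild-type activities at equal expression, after subtracting the empty-vector background, and verify loss of phosphorylation. A missing response will count as evidence of regulation through Ser-505 only if basal activity is preserved and wild type responds.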